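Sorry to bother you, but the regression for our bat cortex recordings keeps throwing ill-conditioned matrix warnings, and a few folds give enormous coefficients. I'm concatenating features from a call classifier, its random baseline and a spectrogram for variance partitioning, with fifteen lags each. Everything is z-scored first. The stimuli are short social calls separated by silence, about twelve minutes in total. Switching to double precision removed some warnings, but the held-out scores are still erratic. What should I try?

Your lagged features are probably nearly collinear, because they all switch together between calls and silence. I would try these in order:

- Check each training fold's standard deviations before z-scoring. Drop nearly constant or rarely active features, which scaling turns into huge spikes.
- Reduce each feature set to 20 to 50 principal components before lagging, fitted on training calls.
- Use banded ridge with an SVD solver and a separate penalty per set, searching roughly 1 to 1e8.
- Trim long silences after lagging, keeping the response tails, and balance whole calls across folds.

Extreme held-out z-scores in the bad folds point to scaling, while few calls point to the split. If the partition stays erratic, report each network's gain over the spectrogram separately.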